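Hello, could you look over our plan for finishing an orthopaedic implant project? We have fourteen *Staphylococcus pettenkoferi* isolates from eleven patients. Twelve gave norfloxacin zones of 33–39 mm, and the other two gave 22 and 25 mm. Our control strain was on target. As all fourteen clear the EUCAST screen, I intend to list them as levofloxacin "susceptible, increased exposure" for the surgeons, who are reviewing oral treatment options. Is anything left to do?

Two groups like yours can appear when a species with naturally wide zones includes isolates with acquired resistance. Your larger readings surround the expected 36 mm. The smaller pair lie where levofloxacin-resistant isolates can fall despite clearing 17 mm, a weakness your control strain cannot expose. I suggest this plan.

1. Withhold those two results and determine levofloxacin MICs by broth microdilution. Their diameters raise suspicion without settling the matter.
2. Preferably include the other twelve, since bone treatment is at stake.
3. Apply EUCAST version 15: above 1 mg/L is resistant, while above 0.001 up to 1 mg/L earns your intended category. If either suspect isolate cannot be tested, list it as "not determined" and say why.
4. Recheck any resistant result with a gradient strip, optionally sequencing gyrA and parC. Report confirmed resistance regardless of the screen.
5. Graph zone against MIC, keeping one isolate per patient, and put your future testing trigger near the bottom of the main group. About 30 mm is a reasonable start, though support is slim and eleven patients cannot validate it.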